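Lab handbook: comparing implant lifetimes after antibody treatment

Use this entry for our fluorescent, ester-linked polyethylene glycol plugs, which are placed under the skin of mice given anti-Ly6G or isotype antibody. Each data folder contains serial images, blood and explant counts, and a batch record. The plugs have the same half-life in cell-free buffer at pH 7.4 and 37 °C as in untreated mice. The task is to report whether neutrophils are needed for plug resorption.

1. Confirm from the batch record that the buffer and animal half-lives agree, because this decides how to read the experiment. When a material relies on cellular oxidants, neutrophils that escape depletion may be enough to destroy it. An unchanged curve then settles nothing until oxidase-deficient mice and ablation with recovery have been tested. These plugs hydrolyze at their full rate with no cells present, so the standard comparison is sufficient.

2. Subtract background and divide each plug's signal by its own early baseline. This prevents differences in dye loading and implant depth from appearing as differences in resorption. Use the same baseline time for every animal.

3. Find the time to 50% signal by interpolating between the readings on either side. Note any initial plateau as well, since a single half-life can hide a delayed start.

4. Divide neutrophil counts in treated animals by those in controls, for both blood and explants. Use intracellular Ly6G staining, because the injected antibody can mask the surface marker. These ratios show that the treatment worked. A small remainder is expected and does not change the interpretation for this material.

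5. Calculate the difference in mean half-life between groups and its 95% confidence interval. Average plugs within each mouse first, because implants sharing a host are not independent. Judge the interval against the smallest delay that would matter to the project, chosen in advance.

6. If the interval excludes that delay, report that resorption does not require neutrophils and is consistent with ester hydrolysis. Show the buffer curve alongside the animal curves so that readers can see why. If the interval is wide, report the comparison as imprecise.

7. File the result under this formulation and site, without adding mutant or irradiated cohorts. Repeat the buffer measurement whenever the crosslinker changes, since a new linkage may degrade by another route.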